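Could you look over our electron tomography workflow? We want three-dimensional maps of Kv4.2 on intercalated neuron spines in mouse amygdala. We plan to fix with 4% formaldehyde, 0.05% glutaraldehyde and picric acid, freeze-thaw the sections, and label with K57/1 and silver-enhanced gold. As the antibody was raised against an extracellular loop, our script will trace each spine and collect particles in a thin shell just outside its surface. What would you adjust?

Extend the shell to both sides of the membrane, and keep the two tallies apart. In intercalated neurons fixed this way, K57/1 gold lines the inner surface, although the immunogen is predicted to face outward. Your present script would throw away the specific particles.

Next, run the revised script on Kv4.2 knockout tissue and on sections labeled with the C-terminal antibody. The inner-shell signal should drop out in the first and be mirrored in the second. With those two checks passed, build your spine maps from the inner shell.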